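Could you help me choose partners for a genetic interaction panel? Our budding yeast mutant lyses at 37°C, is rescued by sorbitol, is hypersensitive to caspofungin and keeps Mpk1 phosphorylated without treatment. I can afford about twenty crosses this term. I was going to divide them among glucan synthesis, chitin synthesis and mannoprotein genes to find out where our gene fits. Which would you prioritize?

Those phenotypes arise when pressure strains the wall, either because the wall is weak or because accumulated glycerol overloads a fortified one. Your panel assumes the former, so check before crossing. Compare Zymolyase lysis curves and density-normalized intracellular glycerol with wild type, and retest the phenotypes after deleting GPD1 and GPD2 together. If digestion is fast, glycerol is normal and nothing improves, keep your panel. If digestion is slow, glycerol is high and the deletions rescue, build it around FPS1 and glycerol regulation. Mixed results leave the choice open.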